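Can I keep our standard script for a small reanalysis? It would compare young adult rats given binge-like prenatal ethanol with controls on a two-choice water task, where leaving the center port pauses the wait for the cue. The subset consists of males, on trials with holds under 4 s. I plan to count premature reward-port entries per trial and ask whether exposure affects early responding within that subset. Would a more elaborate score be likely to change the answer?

Your standard script is suitable for that question.

Entry counts become misleading when exposed rats differ in something those counts leave out, namely pulling out of the center port before the cue and returning without visiting a reward port. After heavy prenatal exposure, these hold breaks are more frequent in both sexes at holds over 4 s, even though entries do not clearly increase. The difference is also detectable at shorter holds when males and females are pooled.

You have only males and only holds under 4 s. In that subset, hold breaks do not detectably separate exposed animals from controls either, so adding them would be expected to leave your conclusion about exposure unchanged.

Remove the correction trials that follow errors, divide each rat's premature entries by its remaining trials, and compare the groups with litter accounted for. Give the estimated difference and its confidence interval, and word the conclusion as one about males at short holds. Go ahead with the entry analysis as planned.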